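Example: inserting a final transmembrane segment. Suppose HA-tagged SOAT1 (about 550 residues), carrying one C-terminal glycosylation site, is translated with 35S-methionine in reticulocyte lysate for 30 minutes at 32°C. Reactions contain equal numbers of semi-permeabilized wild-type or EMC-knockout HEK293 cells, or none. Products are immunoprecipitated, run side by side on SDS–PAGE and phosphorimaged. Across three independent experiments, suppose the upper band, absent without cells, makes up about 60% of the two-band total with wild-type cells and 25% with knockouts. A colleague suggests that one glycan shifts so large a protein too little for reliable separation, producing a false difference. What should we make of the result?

Oligosaccharyltransferase works on the lumenal side of the ER membrane, so a C-terminal site acquires a glycan only if the final transmembrane segment has inserted and carried the tail across. One N-linked glycan adds roughly 2.5 kDa. For a protein of about 550 residues, or roughly 60 to 65 kDa, that is an increase of about 4%, which a suitable SDS gel resolves as a close doublet. Because the glycan adds no methionine, the two forms are equally labelled, and their intensities report their relative amounts.

The colleague's concern would matter if the forms merged into a smear that had to be divided by guesswork. Here, however, a distinct upper band is measured, and it disappears when cells are omitted, as a glycosylated product should. The shift is also the same size whichever cells supply the ER, and the samples run side by side. Slight overlap could blur the exact percentages, but it would tend to bring them together, and would not open a 35-point gap across three independent experiments.

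The difference is therefore real. Without EMC, the glycosylated fraction falls from about 60% to 25%, or to roughly two-fifths of the wild-type level. This supports the conclusion that **EMC is needed for efficient insertion of SOAT1's final segment**, with the remaining 25% indicating that some insertion proceeds without it.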